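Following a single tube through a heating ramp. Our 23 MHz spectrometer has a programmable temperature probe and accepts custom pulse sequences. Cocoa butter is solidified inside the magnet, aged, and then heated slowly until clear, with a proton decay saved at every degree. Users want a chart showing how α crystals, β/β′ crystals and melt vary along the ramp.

The ramp passes through partly melted states, where one-curve-per-phase fitting can make absent α look dominant, apparently because its Gaussian captures β/β′ signal that one sinc misses. Changing spectrometer does not remove this.

1. Program about 100 µs of FID, then CPMG echoes spanning the melt's relaxation, to help separate semisolid.
2. Restrict α to 20 Gaussians, exp[−½(t/T)²], spaced linearly over 11–13 µs, so it cannot easily mimic other solids.
3. Allow β/β′ enough shapes: 40 functions exp[−½(Bt)²]·sin(At)/(At), with A linear over 0.145–0.190 rad/µs, plus 100 log-spaced exponentials over 17–45 µs.
4. Supply 100 log-spaced exponentials each for semisolid (50 µs–2 ms) and melt (2 ms–1.2 s), so mobile material has its own classes.
5. Calibrate B on tempered butter in this probe (expect 0.060–0.067 µs⁻¹), then fix it for consistency.
6. Obtain amplitudes by non-negative least squares, and chart each class's share of the total, combining both β/β′ sets.
7. Repeat with fresh tubes and spot-check by diffraction, because the estimates are approximate and untested on this instrument.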